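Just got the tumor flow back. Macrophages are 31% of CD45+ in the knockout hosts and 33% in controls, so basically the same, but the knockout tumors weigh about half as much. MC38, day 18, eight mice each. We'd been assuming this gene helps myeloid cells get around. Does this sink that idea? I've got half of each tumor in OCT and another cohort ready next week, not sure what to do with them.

No, it doesn't sink it. A share of CD45+ cells can stay flat while the whole infiltrate falls, and at equal leukocyte density your knockout tumors would hold half as many macrophages. That could be cause or consequence of their size, though, so trafficking is still untested.

I see three possibilities, in this order:

1. The gene affects growth another way, such as macrophage function or T cell control, to which MC38 is sensitive. Expect similar macrophage density, with more CD8 cells or a shift in MHC II and CD206.

2. Recruitment is reduced, but other leukocytes fell too, or local proliferation filled the gap by day 18. Expect lower density or fewer Ly6C-high monocytes.

3. The cells enter but end up in different places, which flow can't see.

This week, reanalyze your files for CD45+ cells as a fraction of live cells, monocytes and any T cell markers. Calculate cells per milligram if you have counts and digested weights. Stain the OCT halves for F4/80, CD8, CD31 and Ki67, and score rim and core separately per square millimeter, excluding necrosis. That is your quickest way to separate these.

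Use the next cohort for a direct test at days 8 to 10, ideally before sizes diverge. Label wild-type and knockout marrow monocytes with different dyes, mix them 1:1, and inject 1 to 2 million of each intravenously into tumor-bearing hosts, swapping dyes in half. At 24 to 48 hours, compare the tumor ratio with input, blood and spleen. Both genotypes face the same tumor, so a tumor-specific knockout deficit would support your idea. Recovery will be low, so acquire the whole digest, and line up donors now.

If a transfer isn't feasible by then, take bead-based counts from tumor, blood and marrow at that early point, which also catches a marrow release defect. Normal counts can still hide poor motility, so before dropping the idea, run monocytes in a four-hour transwell (5 µm pores, with and without 10 ng/mL CCL2), comparing basal and stimulated migration separately between genotypes. If entry looks normal, CD8 depletion is the next experiment I'd do.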